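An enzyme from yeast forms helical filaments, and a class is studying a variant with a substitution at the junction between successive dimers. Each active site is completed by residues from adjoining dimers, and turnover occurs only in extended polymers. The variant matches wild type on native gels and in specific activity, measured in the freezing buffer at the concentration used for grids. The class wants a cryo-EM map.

Question 1: When can normal assays conceal a loss of filaments?

They can when free dimers are active. An interface variant, especially a less stable one, then calls for single-particle picking first.

Question 2: Does that concern apply to this enzyme?

It does not. Catalysis requires extended polymers, so full activity at the grid concentration in the same buffer is good evidence of assembly.

Question 3: How should the class proceed?

They should screen normally, trace filaments, classify the segments and refine the helical parameters from wild-type starting values.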